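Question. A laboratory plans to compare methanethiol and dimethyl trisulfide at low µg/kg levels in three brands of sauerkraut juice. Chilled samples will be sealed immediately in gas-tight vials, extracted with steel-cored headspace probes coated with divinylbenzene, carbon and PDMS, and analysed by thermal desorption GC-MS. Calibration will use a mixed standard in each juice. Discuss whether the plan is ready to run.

Model answer. Differences in salt content could alter release into the headspace, but calibrating in each juice covers that.

The weaker assumption is that a reactive analyte stays unchanged through prolonged surface contact and heating. Conditions chosen for one purpose often drive a second reaction, whose products are then credited to the sample. In fluorine-18 labelling, for example, heat and base can turn part of an amino acid ester into its mirror image while the isotope is being attached.

Here the susceptible molecule is methanethiol, and steel may promote its oxidation. A thiol-rich brand could therefore be reported as rich in trisulfide. The mixed standard would conceal this, since it already contains the product.

In fruit purée, steel-cored probes can miss methanethiol despite a carbon-containing coating, and may inflate polysulfides. The mechanism is unconfirmed and laboratories' results conflict, so for sauerkraut this is a suspicion to settle before running. Spike juice with methanethiol alone, near 10 µg/kg. Compare the probe with a thin film and one glass-jacketed PDMS stir bar, held together in static headspace for 150 minutes at 40 °C and desorbed in one tube. Accept a sampler only if the thiol rises while disulfide and trisulfide stay at their unspiked levels. Then compare times from 60 to 180 minutes, stopping where signals level off or precision worsens.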